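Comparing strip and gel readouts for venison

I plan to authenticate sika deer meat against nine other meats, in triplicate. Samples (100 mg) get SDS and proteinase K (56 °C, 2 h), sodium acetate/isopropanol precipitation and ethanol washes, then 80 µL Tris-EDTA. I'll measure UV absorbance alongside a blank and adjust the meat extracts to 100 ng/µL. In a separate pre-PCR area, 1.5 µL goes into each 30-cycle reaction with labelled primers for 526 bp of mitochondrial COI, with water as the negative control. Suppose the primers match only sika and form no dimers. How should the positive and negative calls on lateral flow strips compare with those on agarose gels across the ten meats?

The blank deserves a moment's thought, because a trace DNA reading there could mean contaminated reagents, and 30 cycles of PCR can amplify very little template. However, readings of a nanogram or two per microlitre are ordinary on a microvolume spectrophotometer, arising from baseline drift or residue, and absorbance says nothing about whether the material will amplify. To cause false positives with your primers, it would have to be sika DNA or sika amplicon specifically. Nothing here suggests either, and your separate pre-PCR area guards against amplicon carryover. Contaminated PCR reagents would show in the water control, while contaminated extraction reagents would show across the nine other meats. Both readouts would also be reporting the same amplified product, so a trace blank reading gives no reason to expect them to disagree.

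The strips and gels should give the same calls for all ten meats. Each reaction receives 150 ng of DNA, roughly tens of thousands of nuclear genome copies and many more mitochondrial copies, so 30 cycles should yield plenty of product from sika. All three sika replicates should show a clear 526 bp band on the gel and both test and control lines on the strip.

The other nine meats and the water control should show no 526 bp band and only the control line. A test line requires both primer labels to be joined in one product, and with no off-target amplification or primer dimers, nothing is available to bridge the capture reagent and the coloured particles. Strips can detect somewhat less product than gels, but that matters near the detection limit, and your samples should be either strongly positive or negative.

Expect three positives and 27 negatives among the meat reactions by either method, with the strips giving their answer in about five to ten minutes.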